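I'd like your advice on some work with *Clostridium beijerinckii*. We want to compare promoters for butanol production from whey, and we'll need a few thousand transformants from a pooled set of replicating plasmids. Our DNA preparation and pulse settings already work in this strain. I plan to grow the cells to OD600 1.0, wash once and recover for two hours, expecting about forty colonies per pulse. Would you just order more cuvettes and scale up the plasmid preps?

Scaling up would mean dozens of pulses or more, so I'd first test the cell handling. In a related solvent producer, earlier harvest, extra washing, DMSO and longer recovery together can raise yield by about three orders of magnitude. Labs don't all get the same result, and the benefit isn't established for your species or for plasmid pools, so measure it.

1. Choose one of your plasmids, and use your existing DNA preparation and pulse settings throughout.
2. Prepare one batch of cells your usual way.
3. Harvest another at OD600 0.2–0.25. Wash it twice in ice-cold anaerobic 270 mM sucrose with 10 mM sodium phosphate, pH 7.4, concentrate it about 200-fold and add DMSO to 10% (w/v). After pulsing, recover it anaerobically for four hours or more. Don't leave out any of these changes.
4. Plate dilutions of both, and divide each count by the micrograms used and the fraction plated.

If the second batch is clearly ahead, repeat it once and adopt it. If not, stay with your method. Then run one pulse with the pool and base your order on that count.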